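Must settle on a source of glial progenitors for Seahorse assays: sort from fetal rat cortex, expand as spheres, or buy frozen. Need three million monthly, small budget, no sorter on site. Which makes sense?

I'd expand as spheres, which is the cheapest practical route to three million a month without a sorter. Grow fetal cortical cells in DMEM/F12 with B27, EGF and FGF2 at 20 ng/ml each, then shift to PDGF-AA and FGF2 at 10 to 20 ng/ml each for one to two weeks to enrich for oligodendrocyte progenitors. Bank early passages so you need fewer dams.

The catch is that spheres are mixed and expansion alters metabolism. Keep the passage number consistent and stain each batch for Olig2, PDGFR alpha, GFAP and Tuj1. Dissociate onto coated Seahorse plates one or two days ahead, try 20,000 to 40,000 cells per well in the 96-well format, titrate FCCP and normalise to nuclear counts.

If you need freshly isolated cells or higher purity, immunopanning or magnetic beads can replace the sorter. Use early postnatal cortex if your question allows, since fetal cortex has few glial progenitors and its A2B5-positive cells can be mostly young neurons, even after PSA-NCAM depletion. Clearing those takes about a week in FGF2 on fibronectin/laminin with two passages, so you'd still be assaying cultured cells.

Frozen cells are usually too expensive at this scale, though one vial makes sense for a quick pilot or if you lack animal access.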